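Removing one property of a system often damages another that depends on the same parts. A mutation that abolishes RNA cap binding by influenza polymerase also largely detaches it from a host enzyme. Its faster movement through the nucleus, probably due partly to that detachment, is easily misread as an effect of cap binding.

Likewise, exchanging trypsinogen's leading segment for a new activation site is supposed to change only what switches the enzyme on. Yet yield and activity drop, possibly because the old segment also assisted folding, and a useful site may be abandoned.

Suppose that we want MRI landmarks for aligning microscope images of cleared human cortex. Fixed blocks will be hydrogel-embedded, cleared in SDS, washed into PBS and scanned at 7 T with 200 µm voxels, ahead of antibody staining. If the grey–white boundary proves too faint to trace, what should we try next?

It would be natural to decide that the boundary left with the lipids, and give up. But extraction, like those protein alterations, has a second consequence. The block expands, up to roughly threefold in volume, and buffer washes don't reverse this. Surviving differences between the tissues are probably diluted, so usable landmarks could be written off.

A faint boundary does not prove that lipids were its only source. Whereas the protein engineer must redesign the construct, we can reverse the side effect in the same specimen. Transfer it to 47.5% thiodiethanol (TDE), wait for stable volume and rates, confirm a return to about its original size, and map R1 and R2* before staining. Part of the contrast may recover. Since TDE contributes signal and changes relaxation, inspect a vial of medium and the echo decays before tracing the boundary.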